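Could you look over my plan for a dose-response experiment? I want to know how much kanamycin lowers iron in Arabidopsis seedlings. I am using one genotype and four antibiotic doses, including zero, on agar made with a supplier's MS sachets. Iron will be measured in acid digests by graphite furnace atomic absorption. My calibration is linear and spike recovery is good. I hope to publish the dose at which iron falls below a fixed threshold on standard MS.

Change the medium first. Commercial MS may include citrate, which standard MS lacks, and its lowering of iron can add to kanamycin's. Your seedlings could therefore cross the threshold at a misleadingly low dose, however good your calibration is. Prepare MS from separate salts and run every antibiotic dose with 0, 50 and 100 µM citrate at pH 5.7, harvesting at one age. Quote the citrate-free curve as standard MS. Evidence for this effect is sparse, so run the sachets alongside and ask the supplier for their complete composition.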